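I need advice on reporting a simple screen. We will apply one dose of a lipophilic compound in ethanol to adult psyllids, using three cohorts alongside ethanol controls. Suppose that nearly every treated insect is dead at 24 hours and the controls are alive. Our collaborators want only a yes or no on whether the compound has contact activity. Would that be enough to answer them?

Yes, it would. The danger with solvent-only contact tests is a false negative. VU041, for instance, can seem ineffective on adult Asian citrus psyllids until 0.01% Tween-80 is included, so poor kill would have called for a comparison with surfactant. In your scenario, ethanol already delivers a lethal dose, and greater potency could not change a yes.

Correct for background deaths with (T − C)/(1 − C), using the treated and control proportions dead. State the dose, vehicle and scoring time, and report the compound as active without another experiment.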